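What does it mean when a sample matches its control? In splicing research, you compare a short sequence with a published neutral insert. Sometimes that insert hides a motif that suppresses a splice site, and a real suppressor then scores nothing. Two things can match because both are active, in any field where neutrality is taken on trust.

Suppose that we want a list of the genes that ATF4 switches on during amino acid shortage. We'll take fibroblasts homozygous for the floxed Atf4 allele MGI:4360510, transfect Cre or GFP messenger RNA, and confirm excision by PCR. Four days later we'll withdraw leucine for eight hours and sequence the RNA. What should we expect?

Our GFP cells contain an insert taken on trust as well, the loxP cassette. If it already silences the gene, Cre has nothing left to remove, and true targets will look independent of ATF4.

For this allele, expect a nearly empty list, however good the PCR looks. It has been found to be null without Cre, because the cassette disrupts the splice donor after exon 1. The protein evidence comes from ganglia in one colony, so fibroblasts are a probable extension.

Before paying for libraries, sequence the junctions and blot Cre-negative homozygous and wild-type cells after thapsigargin. If only wild types make ATF4, build your list by comparing those two genotypes, using littermates from heterozygous parents.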